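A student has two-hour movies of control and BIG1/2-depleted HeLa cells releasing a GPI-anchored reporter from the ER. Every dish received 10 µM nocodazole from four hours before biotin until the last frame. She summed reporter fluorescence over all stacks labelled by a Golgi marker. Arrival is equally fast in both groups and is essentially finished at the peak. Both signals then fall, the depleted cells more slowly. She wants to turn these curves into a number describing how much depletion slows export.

Each curve arises from a balance between cargo entering the stacks and cargo leaving them.

1. Let G be the cargo available for export and a(t) its rate of arrival. Suppose it leaves by a microtubule-independent route with rate constant k, and in microtubule-dependent tubules with rate constant b. In this simple model, dG/dt = a(t) − (k + b)G.

2. Once arrival ends, a(t) is zero and G decays exponentially. Counting time from the peak and adding a constant for background and immobile signal gives F(t) = A·exp(−t/τ) + C, where τ = 1/(k + b).

3. The curve therefore reveals only the sum of the two rate constants. In cells with intact microtubules, losing BIG1/2 or AP-1 can lower k while tubules carry off apparently unsorted cargo and keep the sum high. Decay then understates the defect, and one must also measure without microtubules and inspect the carriers.

4. These dishes, however, were in nocodazole before release and throughout imaging. With microtubules depolymerized, b is effectively zero in both groups, so τ = 1/k. The bypass cannot be hiding anything, and the usual fit answers her question.

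5. She should fit each cell's decline from its peak. Arrival is matched and complete, so late delivery is not stretching either decay.

6. For each independent experiment, she then calculates R = τ(depleted)/τ(control), which equals k(control)/k(depleted). The fractional reduction in the export rate constant is 1 − 1/R. For example, a doubled time constant would mean a halved rate constant.

7. Finally, she reports R with its uncertainty across experiments.

The number describes microtubule-independent export at the depletion she achieved. Residual protein may sustain some exit, and the result does not give the share of traffic that BIG1/2 handle in untreated cells. Within that scope, she can use the movies as they are.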